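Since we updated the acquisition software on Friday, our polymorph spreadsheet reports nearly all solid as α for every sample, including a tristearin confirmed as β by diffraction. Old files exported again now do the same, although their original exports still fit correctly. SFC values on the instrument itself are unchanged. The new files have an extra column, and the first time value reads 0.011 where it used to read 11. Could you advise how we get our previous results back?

The export has almost certainly changed its time unit from microseconds to milliseconds, since 0.011 ms is 11 µs. Your spreadsheet is still assuming microseconds, so it sees a decay a thousand times too short and the fit fails, evidently by putting nearly everything into α. The unchanged SFC and the behaviour of the re-exported files show that the measurements themselves are fine.

In a copy of the spreadsheet, multiply the imported times by 1000 and leave the model constants alone. Then check the extra column, which may have shifted the signal away from where your formulas expect it. Open the original and new exports of one measurement side by side, and find which column matches the old amplitudes. If the new file has real and imaginary channels, use whichever the old one held, or calculate the magnitude if that is what you used before. Compare the last time value, row count and header lines too, and make sure the times haven't been rounded, as three decimal places in milliseconds would lose any sub-microsecond spacing.

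Reset the starting values before refitting, because Solver normally starts from its last answer and may stay stuck there. The converted file should then reproduce the original result to within rounding. Confirm that with the β tristearin and a sample of mixed forms.

If the results still differ, paste the old time column beside the new amplitudes and refit. Success means the remaining fault is in the time axis, while failure points to the signal column or its scaling. In that case, ask the vendor for the legacy export format or details of any new phasing or filtering.

Once it matches, reprocess everything exported since Friday, with no need to remeasure, and keep the original exports from being overwritten. I would also add a cell that flags any first time value outside about 5 to 20 µs, and keep the tristearin file as a test for future updates.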